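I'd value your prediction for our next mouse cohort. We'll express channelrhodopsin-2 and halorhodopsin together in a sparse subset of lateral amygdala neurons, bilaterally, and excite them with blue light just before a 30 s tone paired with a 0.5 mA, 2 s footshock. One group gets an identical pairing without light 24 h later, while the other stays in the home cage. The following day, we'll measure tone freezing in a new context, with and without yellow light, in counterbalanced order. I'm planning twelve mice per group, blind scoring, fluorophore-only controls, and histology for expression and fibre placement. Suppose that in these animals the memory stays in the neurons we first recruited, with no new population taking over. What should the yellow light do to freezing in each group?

Consider what one of your infected neurons goes through. Blue light depolarises it just before the tone, so it is more responsive than its neighbours when tone and shock arrive, and its auditory inputs are preferentially strengthened. Over the next few hours that extra excitability fades while the synaptic changes consolidate. In a home-cage mouse, it then waits until the test. In a retrained mouse, the second tone reactivates it through those strengthened inputs, and the shock reinforces them. It needs no blue light to take part again, and on your assumption no other population takes over.

At testing, it must still carry enough halorhodopsin. That is only two days after the first pairing, which is comfortable with AAV and also works with HSV if you test by about day 4 or 5 after injection. Yellow light then pumps chloride in and hyperpolarises it within milliseconds, while barely affecting channelrhodopsin-2. When the light stops, it may fire a rebound burst and take a little while to restore its chloride gradient. That could colour an immediately following tone, but a gap of a few minutes and your counterbalancing should make the effect small.

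The retrained neuron may also receive stronger drive, letting some spikes escape inhibition. To hide the effect, though, enough cells would have to escape to sustain nearly full freezing, which is unlikely after just one more moderate shock with well-placed fibres.

I expect yellow light to reduce tone freezing reversibly in both groups, with little effect in the fluorophore-only controls. The retrained mice will probably freeze more without light and may retain somewhat more with it, so the two drops need not be equal. Expect a substantial but partial reduction in each, with retraining failing to protect recall from silencing.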